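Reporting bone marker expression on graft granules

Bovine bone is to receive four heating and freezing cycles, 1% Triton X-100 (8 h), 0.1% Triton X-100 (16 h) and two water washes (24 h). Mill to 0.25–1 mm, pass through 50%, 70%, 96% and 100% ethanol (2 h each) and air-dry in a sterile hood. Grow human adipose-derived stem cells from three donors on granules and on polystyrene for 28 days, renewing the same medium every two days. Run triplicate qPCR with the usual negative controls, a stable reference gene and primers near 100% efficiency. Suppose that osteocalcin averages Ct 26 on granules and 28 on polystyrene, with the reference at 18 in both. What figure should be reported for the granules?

With primers near 100% efficiency, the product doubles each cycle, so a Ct that is one cycle earlier indicates about twice as much starting template. Subtracting the reference Ct corrects for differences in the amount of cDNA, and comparing the corrected values gives relative expression.

On granules, ΔCt is 26 − 18 = 8. On polystyrene, it is 28 − 18 = 10. The ΔΔCt is therefore −2, and the fold change is 2² = 4.

Residual Triton X-100 could in principle stress the cells and distort the comparison. However, it dissolves readily in both water and ethanol, and the bone receives long water washes followed by four ethanol baths after milling, when the diffusion distances are short. Any remaining trace is diluted further by roughly fourteen medium changes. There is no good reason to expect enough detergent to affect the day-28 result. The matching reference values also give no sign of poorer template or PCR inhibition in the granule samples.

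Report approximately fourfold higher osteocalcin mRNA expression on the granules than on polystyrene at day 28, normalised to the reference gene. For the final presentation, average the technical triplicates and calculate ΔΔCt separately for each donor. Show the three donor values with their geometric mean fold change, and perform any statistics on the paired ΔCt values, with n = 3.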